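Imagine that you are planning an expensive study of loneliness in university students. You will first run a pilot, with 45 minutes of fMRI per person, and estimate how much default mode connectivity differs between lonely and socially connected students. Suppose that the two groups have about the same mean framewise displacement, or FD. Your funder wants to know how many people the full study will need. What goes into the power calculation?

You need an effect size you can defend, and equal mean FD doesn't rule out motion. In young adults, magnitude explains only about half the variance across FD features. So measure each trace's size, spikiness, frequency content and autocorrelation, average over runs, standardize, and extract about five principal components. Compare your groups on them. Then estimate the loneliness effect with mean FD alone and with the components added. The second estimate isn't proven less biased, so show the funder both, and budget for the smaller effect.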